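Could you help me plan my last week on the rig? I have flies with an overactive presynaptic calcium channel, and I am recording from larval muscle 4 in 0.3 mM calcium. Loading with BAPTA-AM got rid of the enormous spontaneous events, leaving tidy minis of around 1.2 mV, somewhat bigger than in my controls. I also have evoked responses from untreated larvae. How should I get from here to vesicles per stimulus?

Spend the week measuring quantal size from evoked responses. Those tidy minis may still contain several vesicles, although the evidence is indirect, and dividing by them could undercount release by roughly 40%.

Using untreated larvae, reduce calcium until about four in five stimuli fail despite strong nerve stimulation. Titrate each genotype independently, starting near 0.14 mM. Your mutant may need 0.1 mM or less. Histogram about 100 successes and call the first peak's center q, checking that it holds still as calcium drops further. Then use m = V/[q(1 − V/D)], with V your mean response at 0.3 mM and D the reversal potential minus resting potential.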